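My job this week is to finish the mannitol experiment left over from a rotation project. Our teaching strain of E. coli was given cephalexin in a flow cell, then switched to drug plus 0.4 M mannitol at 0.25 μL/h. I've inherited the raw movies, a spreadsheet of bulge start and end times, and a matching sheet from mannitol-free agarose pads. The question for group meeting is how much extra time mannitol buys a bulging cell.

First I need to run the flow cell without mannitol, keeping the cephalexin, the medium switch and the 0.25 μL/h the same. That will be my baseline. Even such slow perfusion can lengthen lifetimes, so subtracting the pad times would give mannitol credit for whatever the pump did.

Next, the spreadsheet needs an attachment column. Bulges burst because they grow, with tension equal to turgor times radius over two. One that flow has pulled free stops growing and can sit there long after its cell has died. I'll rewatch each bulge and log detachment when I see a gap or independent movement, looking harder wherever growth stalls. From then on, bulge and body each get their own fate.

I need frames no more than two seconds apart, and I'll record for an hour to catch the stragglers. My clock starts when the fitted radius crosses 0.2 μm and stops at the burst, with the final radius read one frame earlier. Where a cell has several bulges, I'll take the first to go. Anything briefer than a frame or a second, whichever is longer, gets counted apart. I must also check those inherited end times, because drifting out of view or reaching the last frame means censoring.

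For the slides, I'll show the detached fraction in each condition and lifetimes both with and without those bulges. I can't just throw them out, since the longer a bulge lasts, the more chance it has to come off. Detachment goes in as a competing outcome. With roughly exponential times, I'll bootstrap the intervals and use distribution-free tests.

This scoring isn't a proven correction, and detachment may explain only part of any delay. I'll plot radius over time for the longest survivors and look for flattening after separation. If attached bulges without mannitol still outlast the pad ones, I'll check what else differs between setups and try with the pump off.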